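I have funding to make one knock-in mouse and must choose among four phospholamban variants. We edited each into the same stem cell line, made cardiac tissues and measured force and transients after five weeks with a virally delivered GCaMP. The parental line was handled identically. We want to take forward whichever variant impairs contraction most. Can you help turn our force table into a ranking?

Remeasure without the sensor before choosing. GCaMP is a long-term Ca²⁺ buffer, and it may partly rescue some variants while weakening the parental tissue. Your most damaging variant could therefore look unremarkable.

Grow all five lines in untransduced, empty-vector and GCaMP groups over independent batches. Rank variants by 1 − (mean variant force / mean parental force) in the untransduced groups. Separately, compare GCaMP with empty vector in every line, as you would assess a treatment. Little is known about how rescue varies between mutations, so no single adjustment can repair your table.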